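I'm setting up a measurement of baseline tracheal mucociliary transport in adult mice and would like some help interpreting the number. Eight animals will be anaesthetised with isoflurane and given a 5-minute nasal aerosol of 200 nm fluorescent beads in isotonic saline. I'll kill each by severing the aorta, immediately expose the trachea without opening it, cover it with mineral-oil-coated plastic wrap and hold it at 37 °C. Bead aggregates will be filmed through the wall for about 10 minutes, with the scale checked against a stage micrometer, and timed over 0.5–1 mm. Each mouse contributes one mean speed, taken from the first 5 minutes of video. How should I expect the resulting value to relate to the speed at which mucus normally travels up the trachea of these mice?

Mucus speed depends on ciliary beating and on the hydration of the layer above the cilia, so the question is whether either changes much before filming ends.

Death is the obvious concern, since it stops perfusion and airflow. To bias the result, it would have to deprive the epithelium of energy or alter its surface liquid within a few minutes. However, cilia beat without neural drive, and this thin epithelium lies against an air-filled lumen that continues to supply oxygen. Excised airways kept warm and moist transport particles for far longer than this recording lasts. Quiet breathing contributes little to propulsion, while the unopened trachea, covering and temperature control limit drying and cooling. A substantial post-mortem change is therefore unlikely, and comparing the first and second five minutes of video would reveal any continuing decline.

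Isoflurane can depress ciliary beating, but the effect depends on dose and duration and is reversible. A brief exposure at ordinary maintenance levels is more likely to cause modest slowing than to change the scale of the result, although this design does not measure that difference.

The tracer could also disturb transport if it flooded or overloaded the surface. A short isotonic aerosol, much of it trapped in the nose, should deposit very little in the trachea. Aggregates are appropriate markers because they travel with the mucus.

The value should therefore be a good approximation of basal tracheal mucus speed in these mice while alive under light anaesthesia, probably of the order of a few millimetres per minute as a rough expectation. No correction for death is warranted. It is best reported as baseline transport speed measured immediately post mortem after isoflurane, recognising that awake values could differ somewhat.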